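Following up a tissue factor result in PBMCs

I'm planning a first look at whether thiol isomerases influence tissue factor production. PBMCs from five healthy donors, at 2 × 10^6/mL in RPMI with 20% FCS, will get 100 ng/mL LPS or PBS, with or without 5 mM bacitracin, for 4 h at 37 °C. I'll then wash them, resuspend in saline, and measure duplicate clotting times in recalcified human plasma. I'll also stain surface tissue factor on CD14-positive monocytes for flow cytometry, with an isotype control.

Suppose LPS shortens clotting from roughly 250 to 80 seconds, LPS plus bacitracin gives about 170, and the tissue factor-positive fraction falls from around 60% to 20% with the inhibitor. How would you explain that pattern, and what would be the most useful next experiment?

Tissue factor has to be transcribed, translated, displayed and retained through your washes before it can shorten clotting. Since staining falls along with activity, a pure switch to inactive tissue factor is an insufficient explanation.

Could bacitracin simply be killing the producers? That would require injury to roughly two-thirds of the responding monocytes in four hours. This seems unlikely in 20% serum, and the fall occurs among recovered CD14-positive cells, although a viability dye and counts would settle it.

The protein could also leave on vesicles or be cleaved by proteases that contaminate some bacitracin preparations. Serum antiproteases make cleavage less likely, and shedding would have to rise greatly, but your washes discard the evidence for both.

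The likeliest reading is that bacitracin reduces LPS-induced tissue factor production. That fits thiol isomerase involvement without establishing it, because millimolar bacitracin is unselective and could dampen LPS signalling generally. Next, repeat the experiment alongside an unrelated inhibitor such as rutin, measuring F3 mRNA at about two hours, then lysate and supernatant antigen, TNF and viability at four. Lower mRNA and total antigen would confirm reduced production, while a parallel TNF fall would suggest broader suppression. Convert clotting times using a tissue factor standard curve, and confirm specificity with a blocking antibody.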